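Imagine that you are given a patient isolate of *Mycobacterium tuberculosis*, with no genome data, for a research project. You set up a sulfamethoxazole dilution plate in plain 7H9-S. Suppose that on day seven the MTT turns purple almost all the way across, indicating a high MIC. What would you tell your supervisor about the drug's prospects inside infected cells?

Most of you would repeat the plate and say the prospects are poor. But the repeat also lacks vitamin B12. If this isolate's MetH enzyme is faulty, B12 makes it much more sensitive, and both plates can overlook susceptibility in macrophages.

So measure three MICs: without B12, with 0.3 mM, and with B12 plus 1 mM methionine to check reversal. Make sure drug-free wells grow. Run a strain with working MetH too, or you may oversell the drug. If B12 brings the MIC down fourfold or more, give your supervisor both numbers and take both strains into macrophages.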